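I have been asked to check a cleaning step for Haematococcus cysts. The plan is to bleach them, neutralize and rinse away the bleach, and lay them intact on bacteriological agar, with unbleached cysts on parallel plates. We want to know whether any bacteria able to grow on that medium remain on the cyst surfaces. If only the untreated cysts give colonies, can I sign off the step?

I should plate treated and untreated cysts from the same batch, incubate them together, and look for growth around each cyst. Colonies from the untreated ones will show that the medium can reveal the bacteria we are trying to remove. Neutralizing and rinsing are already in the plan, so leftover bleach should not give me falsely clean plates.

Is there anything else about bleach that ought to worry me? It misleads when people use what remains after the wash to decide which taxa live inside a host. Cladocopium has a chlamydial symbiont that dwindles in 16S reads after bleaching despite being partly intracellular. If I wanted to say that the lost bacteria lived only on the surface, I would need specific probes and confocal images of unbleached cysts.

But my cysts stay whole, and I am saying nothing about their interiors. My question is whether anything grows from the outside, and the plates test exactly that.

I will run it as planned. If the controls grow and the treated plates stay clean, I will sign off the step as removing surface bacteria culturable on this medium.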